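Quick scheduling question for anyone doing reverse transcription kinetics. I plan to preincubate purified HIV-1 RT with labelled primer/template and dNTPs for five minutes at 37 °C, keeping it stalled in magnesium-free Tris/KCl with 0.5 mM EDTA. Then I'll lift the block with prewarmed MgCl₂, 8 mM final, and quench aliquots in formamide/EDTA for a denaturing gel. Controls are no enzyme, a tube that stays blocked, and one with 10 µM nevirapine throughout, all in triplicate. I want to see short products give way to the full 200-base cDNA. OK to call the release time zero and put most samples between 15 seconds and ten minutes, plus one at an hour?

Polymerization by RT requires divalent metal, and 0.5 mM EDTA should sequester the traces carried in with enzyme and nucleotides. Adding 8 mM MgCl₂ overwhelms that chelator, leaving several millimolar free at ordinary dNTP concentrations. Metal binding is fast compared with a 15-second sample, and prewarming avoids a temperature lag.

If the gel shows short products giving way to the 200-base band, the main rival explanation for the timing is that extension began during preincubation. The tube that stays blocked would expose this directly. Labelled material that merely resembles product would appear without enzyme, while suppression by nevirapine would tie synthesis to RT, although inhibition need not be complete. Continued extension after sampling could make early points look too advanced, but formamide with excess EDTA both denatures the enzyme and removes its metal. Preincubation does allow RT to bind primer/template beforehand, so the first products reflect preassembled complexes, which is what a synchronized start is meant to achieve.

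If little or nothing extends, the candidates are a block that never lifted or damage during the wait. The magnesium excess excludes the first. Five minutes at 37 °C with substrate present is mild for this enzyme, and its RNase H activity also needs divalent metal, so it cannot degrade an RNA template while stalled.

The progression could also be missed by sampling at the wrong times. Finishing 200 bases before the first aliquot would require a net rate above 13 nucleotides per second. Individual incorporations can be that fast, but pausing, dissociation and rebinding spread the population out, so intermediates should remain visible even if a few molecules finish early. At a net rate of only half a nucleotide per second, full-length product arrives in about seven minutes. The hour sample covers slower completion and shows whether paused products eventually extend.

Magnesium addition is a sound time zero. Run the schedule as proposed, with most samples between 15 seconds and ten minutes and one at an hour.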